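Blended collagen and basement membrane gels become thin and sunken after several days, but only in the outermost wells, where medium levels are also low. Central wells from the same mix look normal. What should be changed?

Reduce evaporation, since low medium confined to the edge points to gels drying out. Use only the inner wells and fill the outer ring with sterile PBS or water, about 200 µL each in a 96-well plate or 1 mL in a 24-well plate. Fill the incubator's water tray and keep plates away from the door. The gel recipe can stay.

If you need every well, use a moated plate or a gas-permeable, low-evaporation seal, add more medium, and change it every day or two. Replace it fully, because topping up with medium accumulates salts.

Exclude the affected wells, as their osmolarity and matrix density have changed. If thinning persists with steady volumes, include cell-free edge gels to check for cell-driven contraction or degradation.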